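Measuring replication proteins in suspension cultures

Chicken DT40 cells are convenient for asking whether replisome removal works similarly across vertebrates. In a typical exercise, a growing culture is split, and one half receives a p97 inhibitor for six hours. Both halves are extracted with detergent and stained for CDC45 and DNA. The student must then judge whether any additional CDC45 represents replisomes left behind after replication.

A culture stalled in every phase can have a normal DNA histogram, and its stalled forks still hold CDC45. Inhibiting p97 appears to cause this in human lines, so test for it in chicken cells. Pulse with EdU before treatment, take a starting sample, wash, and follow the labelled cells' DNA content with and without inhibitor. Control cells should move from about halfway between the G1 and G2 peaks towards G2, then divide. If treated cells trail them, the extra CDC45 cannot be assigned to failed removal alone.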